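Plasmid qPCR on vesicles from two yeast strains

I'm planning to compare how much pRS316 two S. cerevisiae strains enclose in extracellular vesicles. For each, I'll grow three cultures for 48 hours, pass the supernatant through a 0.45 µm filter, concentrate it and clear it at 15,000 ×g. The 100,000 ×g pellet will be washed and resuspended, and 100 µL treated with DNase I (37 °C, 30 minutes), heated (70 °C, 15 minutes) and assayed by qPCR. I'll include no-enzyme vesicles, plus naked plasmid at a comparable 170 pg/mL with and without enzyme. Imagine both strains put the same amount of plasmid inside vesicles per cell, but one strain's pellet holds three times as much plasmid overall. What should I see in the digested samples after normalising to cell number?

Picture a plasmid in your resuspended pellet. Inside an intact vesicle, it spends the 30 minutes out of the enzyme's reach. Outside, given magnesium and calcium, it is cut repeatedly, and one break across the amplicon removes it from the assay.

Could debris shelter it? Your naked plasmid control doesn't test that, but filtration, clearing and washing remove most large material, and protein binding generally slows DNase without stopping it. As a rough illustration, let both strains have one unit inside, with one and five units outside. If 2% of the external DNA survives, you get 1.02 versus 1.10. Even a 1.5-fold difference needs about 14% survival. Shielding would matter mainly if the enclosed fraction were tiny, which a detergent plus DNase aliquot would help check.

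During heating, the vesicle may leak while some enzyme remains active. That window is brief and should affect both strains similarly, and adding EDTA first closes it, provided you allow for it in the qPCR.

You should see about equal plasmid per cell in the digested samples. The threefold difference should remain in the no-enzyme samples, so the richer strain's protected percentage will be about a third of the other's. Digested naked plasmid should fall to around background.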